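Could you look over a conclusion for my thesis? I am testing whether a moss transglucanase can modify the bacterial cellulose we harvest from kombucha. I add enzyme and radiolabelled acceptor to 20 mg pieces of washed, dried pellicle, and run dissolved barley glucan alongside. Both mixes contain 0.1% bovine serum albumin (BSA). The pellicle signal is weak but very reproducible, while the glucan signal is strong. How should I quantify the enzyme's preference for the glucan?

A preference calculated now could label your pellicle a poor donor when the enzyme is merely stuck to it, within reach of few chains. Such suppression can persist at 0.1% BSA and be perfectly reproducible.

Your priority is to repeat both assays with 0, 0.1, 0.5, 1, 3, 5 and 10% BSA (w/v), giving each piece 20 µl. If enzyme is scarce, start with 3%. Look for a substantial rise on pellicle with little change on glucan. If both rise, suspect general stabilisation.

Next, find out what the pellicle holds back, because adsorption is only a probable explanation and your enzyme may differ. Across the same series, keep enzyme on pellicle overnight, humid and without acceptor. Elute in buffer for about six hours and assay on barley glucan. Divide by the activity of enzyme handled identically without pellicle. If this fraction climbs with BSA, adsorption is supported.

In your thesis, use and state the lowest concentration that nearly maximises pellicle activity. Present the ratio as specific to your assay, since it cannot establish intrinsic preference.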